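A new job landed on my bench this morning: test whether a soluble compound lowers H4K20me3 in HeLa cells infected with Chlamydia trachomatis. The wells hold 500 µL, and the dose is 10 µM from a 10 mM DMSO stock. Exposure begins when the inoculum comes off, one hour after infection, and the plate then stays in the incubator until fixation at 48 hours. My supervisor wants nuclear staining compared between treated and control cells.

I will make up the compound and vehicle in fresh medium and add them in the ordinary way as I remove the inoculum. Replacement becomes a concern when it happens well into infection. A change at 24 hours partly suppresses later hypermethylation, perhaps by replenishing cofactors, so refreshed controls understate the phenotype.

My treatment starts at one hour, when every well gets new medium anyway, and nothing is exchanged afterward. The vehicle wells therefore have the feeding history of a normal infection. There is no extra refeeding to avoid or control for.

1. I will seed equal cell numbers for compound and vehicle, each infected and mock-infected, in triplicate. That makes twelve wells.
2. I will bring 5 µL of stock to 5 mL with warm medium, giving 10 µM. The vehicle tube gets 5 µL of DMSO in the same total volume, so both contain 0.1% solvent.
3. At one hour, I will aspirate the inoculum or mock inoculum and add 500 µL from the appropriate tube. Premixing gives every replicate the same dose.
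4. At 48 hours, I will fix, stain for H4K20me3, bacteria, and DNA, and image everything with identical settings.
5. I will exclude inclusions from the nuclear outlines, because DAPI labels them too. Since the mark rises in only some infected cells, I will give individual intensities along with the percentage of nuclei over twice the corresponding mock mean.
6. After confirming that infection raises the mark in vehicle wells, I will compare compound with vehicle.
7. I will measure inclusion fluorescence in the same images. The compound is present for nearly the whole infection, so it has plenty of time to slow bacterial growth. If load and methylation fall together, I cannot claim a direct effect on host chromatin.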